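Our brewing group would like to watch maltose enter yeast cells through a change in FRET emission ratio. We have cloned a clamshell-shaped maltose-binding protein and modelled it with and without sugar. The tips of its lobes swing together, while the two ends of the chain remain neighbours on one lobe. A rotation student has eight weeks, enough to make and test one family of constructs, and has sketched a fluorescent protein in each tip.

Spend the eight weeks on fusions to the chain ends.

1. Keep the binding protein whole, with exchangeable donor and acceptor cassettes at its termini. Bulky insertions in both tips could stop the clamshell folding or shutting.
2. Make every pairing of native and circularly permuted fluorophores, giving 25 constructs from five of each. Even a slight twist can change FRET at constant separation, and permutants sample different starting angles.
3. Scan emission from cleared lysates with and without saturating maltose. Retain clones in which one peak repeatedly rises as the other falls, since this indicates altered transfer. Closure may raise or lower FRET.
4. Try three, five and seven residues in each linker independently, because tethering affects how motion reaches the fluorophores.
5. Check that donor lifetime shifts with maltose and recovers after its removal.
6. Titrate with maltose, competing wort sugars and mixtures, and recalibrate inside yeast, because fusion and surroundings can alter binding.

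This preference rests on limited comparisons. If no terminal clone responds, move to exposed loops far from the sugar.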